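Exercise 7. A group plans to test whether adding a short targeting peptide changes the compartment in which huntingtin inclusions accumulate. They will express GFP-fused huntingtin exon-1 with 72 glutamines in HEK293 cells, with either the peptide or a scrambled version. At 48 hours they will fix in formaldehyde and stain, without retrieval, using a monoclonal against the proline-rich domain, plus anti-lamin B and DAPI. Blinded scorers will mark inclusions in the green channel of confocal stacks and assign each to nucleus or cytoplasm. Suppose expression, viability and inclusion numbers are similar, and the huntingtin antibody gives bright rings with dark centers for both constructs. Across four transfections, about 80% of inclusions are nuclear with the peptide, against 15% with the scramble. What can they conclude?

The result to explain is a change from 15% to about 80% nuclear inclusions across four transfections. Before interpreting it, let us follow how an inclusion gets counted. The scorer finds it by GFP fluorescence, then places it relative to the lamin B outline and the DAPI signal.

The rings with dark centers look worrying at first. Formaldehyde holds structures in place, but it also crosslinks protein, and an inclusion is already densely packed. Without retrieval, an antibody may well bind the surface and never reach the core. That would matter if the group were measuring inclusion contents by antibody brightness. Here, however, GFP is built into the protein and needs no access from outside. The rings also occur with both constructs, so they offer no explanation for the difference.

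What about GFP itself? It adds bulk and can alter aggregation and nuclear entry, but both constructs carry it. The scramble likewise matches the peptide's length and composition. Transfection and expanded polyglutamine can stress cells, so selective death might distort the proportions, yet expression, viability and inclusion numbers are similar.

There is also a geometric concern. A cytoplasmic inclusion can press into the nucleus and look internal in a flat image. Confocal stacks with a lamin boundary are well suited to resolving that, and a few ambiguous cases could hardly produce a gap of 65 percentage points. Blinding keeps the scorers' expectations from settling those cases in one direction.

They can conclude that the peptide, compared with its scramble, shifts the accumulation of these huntingtin exon-1 inclusions toward the nucleus in HEK293 cells at 48 hours. I am confident in that reading, and the rings call for no further experiment. They should keep the claim to where inclusions accumulate, since a single fixed time point cannot show where they first formed or whether the peptide acts through import or retention.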